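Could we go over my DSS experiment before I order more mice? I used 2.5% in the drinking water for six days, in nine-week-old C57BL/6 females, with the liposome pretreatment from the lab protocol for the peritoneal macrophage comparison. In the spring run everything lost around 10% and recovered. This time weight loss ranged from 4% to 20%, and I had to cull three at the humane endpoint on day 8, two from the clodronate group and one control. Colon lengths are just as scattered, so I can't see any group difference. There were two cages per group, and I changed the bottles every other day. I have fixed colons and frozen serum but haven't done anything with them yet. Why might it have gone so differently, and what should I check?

My best bet is cage-to-cage variation in microbiota or DSS intake, possibly with a more potent DSS lot. Plot weight loss and colon length by cage first, then check these in order.

1. If severity clusters by cage, look at supplier room, acclimatisation, diet and leaking or blocked bottles. Next time, acclimatise for two weeks, mix bedding and weigh bottles daily.

2. If the whole run shifted, compare DSS lots and confirm 36 to 50 kDa. Reserve one lot and fill all bottles from one fully dissolved batch. Changing them every other day is fine.

3. If cagemates differed, check starting weights and injection records. Liposomes settle and i.p. injections sometimes miss, so resuspend before each dose. Clodronate also depletes macrophages beyond the cavity and can alter colitis, but cannot explain scattered controls, and two culls versus one tells you little.

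Have the colons scored blind on H&E, analysing the early culls separately if collection days differed. Damage that tracks weight loss supports variable colitis, while heavy loss with little damage suggests dehydration or injection injury. Add F4/80 staining, and keep the serum for now.

Before the full order, pilot 1.5%, 2% and 2.5% with liposome pretreatment, aiming for about 10% loss. Then use at least four cages, with both treatments in each, so cage effects cannot masquerade as treatment effects.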